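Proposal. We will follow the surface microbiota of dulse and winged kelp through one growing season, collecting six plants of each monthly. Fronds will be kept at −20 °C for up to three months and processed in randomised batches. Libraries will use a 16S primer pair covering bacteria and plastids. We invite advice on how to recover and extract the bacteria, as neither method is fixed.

Review. The open step must separate small passengers from a carrier whose interior gives the same kind of signal. Abrasion or crushing probably mixes the two, after which measuring one comes at the expense of the other. With these primers, algal chloroplasts would use up sequencing capacity, and uncommon bacteria could seem to come and go between months merely because too few reads remained.

I recommend washing. Swabs injure the algal surface, and a wash can give fewer chloroplast reads even after this long in the freezer. Cover 1.5–5 g of tissue with sterile phosphate-buffered saline plus 1% detergent–enzyme biofilm remover, and shake at 180 rpm and 25 °C for two hours. Sediment debris for 15 minutes at 300 × g, then collect bacteria from the supernatant for 10 minutes at 10,000 × g.

Soil kits with beads can increase chloroplast carryover. Start with GeneJET Genomic for dulse and QIAamp Fast DNA Stool for kelp, where freedom from inhibitors outweighs yield. The evidence covers few species, and washed red algae may still give 40% chloroplast reads, so pilot both hosts in triplicate.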